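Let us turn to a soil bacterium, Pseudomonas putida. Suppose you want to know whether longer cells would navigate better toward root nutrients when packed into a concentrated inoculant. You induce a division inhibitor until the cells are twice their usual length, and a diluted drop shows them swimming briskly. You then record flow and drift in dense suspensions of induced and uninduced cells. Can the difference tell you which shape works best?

It can once you have excluded stickiness. In E. coli, lengthening with cephalexin can sharply boost aggregation through Antigen 43 while solitary cells swim normally. The remedy there is deleting flu. Whether your induced Pseudomonas behaves similarly is uncertain, so look for clumps at both lengths, using your greatest concentration and longest wait. If you find them, identify this organism's adhesin and delete it in both groups. Show that uninduced mutants retain parental flow and chemotaxis, and that induced mutants swim normally and separately. If nothing clumps, keep your strain.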